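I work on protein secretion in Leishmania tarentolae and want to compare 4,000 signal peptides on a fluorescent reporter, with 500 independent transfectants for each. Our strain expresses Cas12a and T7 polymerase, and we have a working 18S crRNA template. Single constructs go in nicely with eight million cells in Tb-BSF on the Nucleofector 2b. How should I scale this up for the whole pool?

Repeating your routine pulse could take hundreds of cuvettes, even with cutting. Try the Lonza Basic Parasite Nucleofector kit, which is roughly 20-fold more efficient in L. mexicana. Put 10⁸ cells in 100 µL of kit reagent, add 10 µg each of linearized donor and crRNA template in 20 µL total, and pulse once with X-001 in the kit's cuvette. At 1% efficiency, two cuvettes suffice. That rate is unconfirmed for your species, so pilot one with immediate limiting dilution. Efficiency is −ln(fraction of empty wells) ÷ input cells per well, and you need 2,000,000 ÷ (10⁸ × efficiency) cuvettes.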